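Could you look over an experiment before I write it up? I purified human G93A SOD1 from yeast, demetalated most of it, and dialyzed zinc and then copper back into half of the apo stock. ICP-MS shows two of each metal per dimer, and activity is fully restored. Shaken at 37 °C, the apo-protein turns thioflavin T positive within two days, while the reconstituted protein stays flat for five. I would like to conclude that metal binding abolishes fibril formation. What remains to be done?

Most people would first repeat the ICP-MS and activity assay, then credit the metals. Neither measurement shows that only the metals differ. Copper can catalyze irreversible oxidation of SOD1's free cysteines while leaving the enzyme fully loaded and active. Such protein can fail to aggregate even where protein metalated in cells does, so your flat trace may exaggerate protection. Steps 2 and 4 below matter most.

1. Retrieve the protein you never stripped. This as-isolated sample bypasses reconstitution. Measure its metals, since cells often underfill the copper sites.

2. Count thiols in the as-isolated, apo and reconstituted stocks. Incubate 0.5 mg/ml protein with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, each labeled cysteine shifts the band upward. Judge losses against the as-isolated lane, because buried cysteines may label incompletely. A variant without free cysteines is your negative control.

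3. If labeling has fallen, look for +32 or +48 Da by intact mass spectrometry. Also reduce an aliquot, remove the reductant and relabel to see whether the loss reverses.

4. Shake reconstituted and as-isolated protein side by side with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Expect as-isolated lag times of roughly 10 to 35 hours. Then strip some reconstituted protein again and see whether aggregation returns in your original assay.

5. Credit metal binding if thiols are preserved and the inhibition reverses. Otherwise, compare as-isolated with apo-protein and report the actual occupancy.

Metals probably do protect, and the evidence that oxidation causes the block is only correlational. For now, write that the reconstituted preparation showed no fluorescence increase over five days, and that metal binding has not been distinguished from modification during reconstitution.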